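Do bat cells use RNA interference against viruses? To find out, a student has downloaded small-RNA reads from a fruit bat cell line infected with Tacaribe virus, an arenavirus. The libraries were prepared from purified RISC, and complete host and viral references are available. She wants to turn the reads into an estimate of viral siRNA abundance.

Viral ends can supply both Dicer products and apparently Dicer-independent fragments. In the related LCMV, the latter carry a non-templated 5′ G, copurify with RISC, and tail from 20 nt into 21–23 nt. Counting by size therefore sums both populations, while masking termini loses both. It follows that candidates = all viral 21–23-mers − those starting at a terminus with the extra G.

This is unproven for Tacaribe virus, so first inspect the dominant reads using soft-clipped alignment, counting clipped bases toward length. If the signature appears, report both populations separately.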